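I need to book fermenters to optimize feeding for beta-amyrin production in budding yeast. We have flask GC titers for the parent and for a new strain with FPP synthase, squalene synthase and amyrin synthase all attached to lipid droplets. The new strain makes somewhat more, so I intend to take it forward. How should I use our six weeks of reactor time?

Settle the strain before optimizing its feed. Your three fusions may be competing for droplet surface, so beating the parent could still leave them well below one fusion alone. Build single-anchor strains, starting with amyrin synthase because its substrate is the oiliest, and try it facing inward and outward. Next try FPP synthase facing the cytosol. Combine only those that help. Co-anchoring hurts in some labs and not in others, so run your triple and any new combinations beside the best single fusion in flasks. Give the reactor time to the winner.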